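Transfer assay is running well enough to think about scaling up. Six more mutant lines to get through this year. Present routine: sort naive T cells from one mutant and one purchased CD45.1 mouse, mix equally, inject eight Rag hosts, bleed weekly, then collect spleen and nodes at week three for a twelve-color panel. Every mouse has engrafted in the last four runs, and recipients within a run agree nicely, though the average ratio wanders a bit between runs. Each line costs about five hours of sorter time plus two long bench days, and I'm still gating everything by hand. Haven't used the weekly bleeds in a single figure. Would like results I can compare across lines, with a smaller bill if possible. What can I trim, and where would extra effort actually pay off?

Trim bleeds and recipients, and spend the effort on independent donors, since eight hosts given one mix still test only one donor pair.

- Drop the weekly bleeds and use three hosts per donor, with three donors per line spread across runs.
- Include a wild-type littermate versus CD45.1 group in every run. In CD45.2 Rag hosts, CD45.1 CD8s can beat wild-type cells by a variable margin while CD4s stay even, mimicking a CD8 defect. Normalize each subset to its measured input ratio, then to this control, so lines are comparable.
- Run two or three lines together, sharing that control and one pooled competitor preparation.
- Try magnetic naive T cell isolation beside one sort. Check CD44 and CD62L for each line, and keep sorting those with many activated cells.
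- Build one gating template, standardize cytometer settings with beads, and review the batch results by eye.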